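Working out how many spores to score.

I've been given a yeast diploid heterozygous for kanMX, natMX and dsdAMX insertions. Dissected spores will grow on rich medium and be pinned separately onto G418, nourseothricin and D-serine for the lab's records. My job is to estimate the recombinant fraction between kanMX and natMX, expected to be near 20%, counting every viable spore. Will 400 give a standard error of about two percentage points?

A sample-size calculation assumes correct labels, and misclassification leaves a bias that larger numbers won't cure. That makes me pause over dsdAMX, whose plate calls can be much worse than antibiotic calls, for no established reason and despite normal controls.

To bias my estimate, however, those calls would have to enter the calculation or determine which spores enter it. They do neither. Every viable spore counts, and I identify recombinants entirely from the two antibiotic plates. I could reverse every D-serine call and get the same answer.

Plate scoring will do, though my calculation must allow for recombinant spores arising in pairs within tetrads. Four hundred independent spores would give a standard error of 0.02, but 100 complete tetrads give about 0.025, so I'll dissect 150 to 200 tetrads and score them on plates as planned.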